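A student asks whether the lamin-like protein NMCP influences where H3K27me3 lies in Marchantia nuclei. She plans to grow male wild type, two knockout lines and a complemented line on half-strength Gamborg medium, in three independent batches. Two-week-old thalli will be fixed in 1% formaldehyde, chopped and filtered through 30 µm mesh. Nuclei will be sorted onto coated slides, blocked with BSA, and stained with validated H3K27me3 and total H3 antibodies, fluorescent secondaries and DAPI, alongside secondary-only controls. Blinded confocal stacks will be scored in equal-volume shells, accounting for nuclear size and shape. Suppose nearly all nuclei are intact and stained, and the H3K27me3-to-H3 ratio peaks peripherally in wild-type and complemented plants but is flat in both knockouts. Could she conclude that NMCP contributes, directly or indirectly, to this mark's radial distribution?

Picture a nucleus as a set of nested shells, and let's ask what could flatten the profile without moving the mark. Losing a lamin-like protein can change nuclear size and shape, which would distort a comparison based on fixed distances from the edge. Here we have three-dimensional stacks, equal-volume shells and explicit allowance for geometry, so that explanation is weak. Bulk chromatin might also move inward, but dividing by total H3 lets us follow the mark relative to the chromatin present.

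Could the peripheral peak be a staining artefact? Antibodies that penetrate poorly can produce a bright rim, and two antibodies need not penetrate equally. However, lightly fixed, isolated nuclei are quite accessible, total H3 tracks general access, and the same reagents give a flat profile in the knockouts. We would need a barrier specific to both genotype and epitope, and nothing here points to one. Secondary-only controls address background, including fluorescence from chloroplast debris.

Isolation deserves attention because nuclei lacking NMCP could be fragile, so chopping and sorting might damage them or select unusual survivors. But fixation comes before chopping, which stabilises their organisation, and nearly all the nuclei examined are intact and stained. That does not prove equal recovery, but it gives us no sign of selective damage. A 30 µm mesh should also pass these small nuclei comfortably.

Finally, we can weigh the genetics. Using males throughout avoids comparing different sex chromosomes with different chromatin. Two knockouts and restoration by complementation make an unrelated mutation unlikely. Altered development, cell composition or methylation activity could lie between NMCP loss and the flat profile, but her wording allows indirect routes. She is not claiming that NMCP tethers marked chromatin or that particular genes move.

I am fairly confident that the remaining risk of an artefact is small, and we can go ahead as planned. Given those results, she could conclude that NMCP contributes, directly or indirectly, to the radial distribution of H3K27me3 in these thallus nuclei.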